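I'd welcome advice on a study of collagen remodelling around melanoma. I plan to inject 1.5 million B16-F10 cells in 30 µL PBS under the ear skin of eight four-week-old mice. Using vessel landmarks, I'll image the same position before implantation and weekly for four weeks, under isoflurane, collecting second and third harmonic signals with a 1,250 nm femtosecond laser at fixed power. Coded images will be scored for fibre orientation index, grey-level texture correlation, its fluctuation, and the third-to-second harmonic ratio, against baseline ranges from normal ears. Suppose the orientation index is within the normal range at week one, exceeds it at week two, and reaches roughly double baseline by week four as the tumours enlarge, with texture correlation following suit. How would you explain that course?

The timing is your most useful clue, because the injection and the tumour predict different courses. Thirty microlitres is a lot for a mouse ear, and it will lift the skin and provoke some inflammation. However, PBS is absorbed within hours to a day or so, and the response to a single needle injury should largely subside over one to two weeks. To explain your result, that injury would have to leave orientation normal at week one, then drive it steadily to double baseline. Scar collagen can mature late, but it should be confined mainly to the needle track. A PBS-injected ear would document this, though I would expect little lasting change.

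Your mice are also still growing, so their dermis will mature during the study. Normal maturation is unlikely to double fibre alignment, and normal ears imaged at eight weeks of age would cover that possibility. Melanin could dim the harmonics as the tumour expands, but this matters mainly for the third-to-second harmonic ratio. Orientation depends on spatial pattern and should hold up while the fibres remain clearly resolved.

I would therefore read the course as progressive, tumour-driven reorganisation of collagen. At week one, the implant has not yet disturbed the normal interwoven mesh enough to register. As it enlarges, it stretches and straightens neighbouring fibres, typically along its boundary, while cellular traction, proteolysis and new deposition probably add to the alignment. Straighter, more parallel fibres make neighbouring pixels more alike along their length, so texture correlation rises too. The two indices largely describe the same change, and neither separates passive stretching from active remodelling. With this inoculum, some ears may reach humane endpoints before week four, so plan for an earlier final session.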